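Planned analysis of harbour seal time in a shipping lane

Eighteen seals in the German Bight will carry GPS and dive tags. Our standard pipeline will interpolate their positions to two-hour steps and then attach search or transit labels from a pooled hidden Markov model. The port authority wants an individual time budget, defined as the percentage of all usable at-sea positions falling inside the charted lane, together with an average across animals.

This budget is defined by position alone, and every usable at-sea position counts whatever its behavioural label. Interpolation comes before classification, so the movement model cannot shift a seal into or out of the lane.

Had the authority requested foraging time in the lane, the number of states would matter, since a pooled model with one search state assigns some slow, winding swimming to transit, more for some seals than for others. Here, moving a position from transit to search leaves both counts in the percentage exactly as they were. The standard pipeline will run unmodified.

We will exclude haulout periods and positions interpolated across gaps of more than six hours, then overlay the remainder on the lane boundary. Each seal's value will be 100 times its positions inside the lane divided by all its retained positions. Animals will be weighted equally so that long deployments do not dominate. The authority will receive the eighteen percentages and their mean, with a confidence interval obtained by resampling whole seals.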